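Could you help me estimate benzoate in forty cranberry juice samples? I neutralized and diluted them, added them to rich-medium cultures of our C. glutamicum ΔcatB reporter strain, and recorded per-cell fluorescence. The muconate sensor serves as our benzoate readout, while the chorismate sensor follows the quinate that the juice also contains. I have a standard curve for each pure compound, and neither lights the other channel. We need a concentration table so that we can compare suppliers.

Hold the table until you have run mixed standards, because the pure curve may overestimate benzoate. Your cells cannot turn quinate into muconate, but quinate can make them respond more strongly to benzoate. Juices with equal benzoate could therefore rank differently.

1. Prepare a blank, benzoate, quinate and their mixture at levels resembling your diluted samples. Keep benzoate unsaturated and under about 1 mM, and monitor growth.
2. Across biological replicates, calculate E = (F_mixture − F_quinate)/(F_benzoate − F_blank) from mean muconate fluorescence. If E is reliably above 1, the pure curve will read high.
3. Repeat down your quinate range. Dilution may not rescue the assay, as enhancement can occur at 0.1 mM.
4. If the effect appears, move to a ΔqsuB reporter strain. This blocks the diversion of quinate carbon to protocatechuate and should bring E back to 1. Verify that with the same four standards.
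5. Remake both curves, expecting a stronger chorismate response to quinate, and reassay the juices.

There is no established correction factor, and other juice components may matter too. Check several samples by HPLC before ranking suppliers.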